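At the low-dose end of a T cell titration curve, a small tail may be the only trace of highly sensitive cells. The curve's midpoint follows the less sensitive majority, so comparing midpoints makes different cultures look alike.

In stress experiments, cells classed beforehand as dividing include some that subsequently rest and survive better. Averaging them with those that keep dividing disguises how vulnerable the latter are. Each summary treats a varied population as uniform.

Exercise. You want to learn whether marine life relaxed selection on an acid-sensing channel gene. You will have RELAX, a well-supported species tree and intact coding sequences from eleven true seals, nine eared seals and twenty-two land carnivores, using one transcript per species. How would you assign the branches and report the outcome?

Solution. The group of interest contains natural subdivisions, and treating it as a unit would let one obscure another. RELAX's selection parameter, K, would behave like the midpoint, while "marine", like "dividing", might cover different fates. Relaxation in one family could be missed.

Indeed, the other family can make the pooled test significant for intensification, so plan family tests from the outset. Make three runs, with all seals, true seals and eared seals as the respective test sets, including internal branches. Always specify the land carnivores as reference, leaving any untested family unlabelled. Apply a multiple-testing correction. Report the pooled K if the family estimates agree in direction, and otherwise give each family's result.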